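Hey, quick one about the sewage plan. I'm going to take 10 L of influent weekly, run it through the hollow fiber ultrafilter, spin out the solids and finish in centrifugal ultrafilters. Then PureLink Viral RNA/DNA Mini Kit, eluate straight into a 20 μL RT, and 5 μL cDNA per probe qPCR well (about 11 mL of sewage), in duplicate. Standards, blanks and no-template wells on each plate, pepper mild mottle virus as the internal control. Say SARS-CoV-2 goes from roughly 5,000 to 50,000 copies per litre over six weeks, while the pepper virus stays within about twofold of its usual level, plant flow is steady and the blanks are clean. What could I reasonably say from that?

If that rise turned out to be false, the cause would have to be something that changed over six weeks and affected SARS-CoV-2 without affecting the pepper virus. Inhibition is one candidate, since ultrafiltration concentrates humic material and other inhibitors, and your eluate goes into the RT undiluted. Clean standards and blanks can't reveal that. But the pepper virus passes through the same extraction and RT, and its abundance doesn't protect it from a Cq shift. Inhibition would have to ease about tenfold for one target while changing no more than twofold for the other. Assays do differ in sensitivity, but a sustained difference that large is unlikely. Steady inhibition would lower your numbers while preserving the trend.

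The step your control sees least well is the solids spin. SARS-CoV-2 is enveloped and associates with solids differently from the tough, non-enveloped pepper virus, so their recoveries needn't match. Still, the fraction left in your supernatant would have to climb roughly fivefold to tenfold to explain the result. With steady flow and an unchanged protocol, a fairly consistent loss is much more likely.

Counting noise is too small as well. At 11 mL per well, you are going from about 55 to 550 copies, assuming those concentrations are uncorrected for recovery. Both are normally quantifiable, and the gap is about 3.3 cycles.

You could reasonably say that SARS-CoV-2 RNA in the influent rose about tenfold, or roughly fivefold to twentyfold allowing for the pepper virus variation, and that dilution or general assay performance doesn't explain it. That indicates increased shedding in the catchment, most likely from more infections. Report the concentrations as recovered copies per litre, which probably underestimate the true levels, and don't translate them into case counts or exactly ten times as many infected people.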